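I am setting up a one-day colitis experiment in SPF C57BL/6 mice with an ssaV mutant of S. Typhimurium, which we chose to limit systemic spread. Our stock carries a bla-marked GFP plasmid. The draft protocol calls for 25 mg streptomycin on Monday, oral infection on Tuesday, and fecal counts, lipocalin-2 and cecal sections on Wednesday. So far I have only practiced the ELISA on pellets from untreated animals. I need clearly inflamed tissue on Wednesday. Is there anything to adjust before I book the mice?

Best answer: Change Monday's drug to ampicillin.

Your mutant lacks SPI-2 function. Since SPI-1 drives early colitis, it is tempting to assume that day one will be unaffected. After streptomycin, however, such a strain can fill the gut of an SPF mouse while barely inflaming it. Both antibiotics thin the microbiota to a similar degree, but they leave different communities, and the one left by ampicillin favors earlier inflammation. The trigger is unknown. Day-one lipocalin-2 can be roughly a hundred times higher.

1. Confirm that your stock grows on ampicillin. The bla marker should ensure this, but residual drug could suppress a sensitive inoculum.
2. On Monday, give each mouse 20 mg ampicillin sodium salt in 50 µL sterile water, once, by oral gavage.
3. On Tuesday, collect feces just before infection. Lipocalin-2 should be low or undetectable.
4. Infect orally with 5 × 10^7 CFU, 24 hours after the antibiotic.
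5. On Wednesday, look for about 10^9 CFU/g feces and lipocalin-2 well above the inflammation threshold of 200 ng/g. Confirm the colitis in your cecal sections.

Give every group the same pretreatment, and do not pool these mice with earlier streptomycin cohorts. If you later compare genotypes, use littermates, because microbiota differences between colonies can look like gene effects.

The evidence for this comes from small groups at one institution, so run a pilot in your own colony at the one-day endpoint. Use the actual GFP stock, as plasmids can affect virulence. If the pilot gives high counts with little inflammation, question the pretreatment before concluding anything about the mouse or the mutant.

Colleagues who get good results with streptomycin may be using wild-type Salmonella and later endpoints, where it can be sufficient. Your combination of an SPI-2 mutant and an early harvest is where the choice matters most.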